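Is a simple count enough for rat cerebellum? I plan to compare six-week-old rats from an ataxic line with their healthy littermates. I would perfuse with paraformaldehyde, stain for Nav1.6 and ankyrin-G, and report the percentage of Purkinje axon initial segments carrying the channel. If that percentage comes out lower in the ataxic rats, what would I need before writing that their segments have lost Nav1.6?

Most people would add more rats, but that only repeats the same stain. In mice, a mutant shortfall in paraformaldehyde can vanish under another protocol, with nearly every Purkinje segment positive in both genotypes. Check for the same thing in your rats.

Fix at least three animals per genotype with paraformaldehyde and as many with glyoxal. Stain both sets with your antibody and a second Nav1.6 antibody, using the same landmark throughout. Start with glyoxal plus the new antibody, though it may not suit rat tissue. With the slides coded, record each animal's positive percentage and unsaturated segment intensity.

If the percentages converge and brightness matches, the first gap points to a detection problem, and you should drop the claim. If they converge but the mutants remain fainter, write "reduced Nav1.6 signal," since those segments perhaps hold too little channel for the weaker stain. In either case, statements about function need sodium current recordings. Report fewer positive segments only if the gap survives a second protocol that labels almost all segments in the healthy littermates.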